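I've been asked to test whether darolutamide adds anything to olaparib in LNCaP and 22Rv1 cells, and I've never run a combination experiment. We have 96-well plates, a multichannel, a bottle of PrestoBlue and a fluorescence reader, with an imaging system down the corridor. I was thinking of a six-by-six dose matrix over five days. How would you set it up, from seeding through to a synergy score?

Your six-by-six matrix over five days is sensible, provided it includes zero for each drug. First run single-agent curves and a seeding test, aiming for vehicle wells below 80% confluence at the end. Start around 3,000 LNCaP or 2,000 22Rv1 cells per well in RPMI with 10% ordinary FBS. Poly-D-lysine helps LNCaP stay attached.

Seed 100 µL in the inner 60 wells, fill the perimeter with PBS and allow 48 hours for attachment. Add 50 µL of each drug at 4x, matching DMSO throughout at 0.2% or less. Centre five threefold dilutions on each IC50, or start from 10 µM for both. Expect 22Rv1, which expresses AR-V7, to respond weakly to darolutamide. Use spare wells for extra vehicle controls, blanks and a kill control, with duplicate plates and three independent runs.

On day five, add 22 µL PrestoBlue, incubate for about an hour and read at 560/590 nm with fixed gain. Then count Hoechst-stained nuclei on the imager. PrestoBlue is resazurin, and enzalutamide and abiraterone acetate can increase its reduction per cell in stripped serum, masking inhibition. Darolutamide in ordinary FBS may not, so compare both readouts in your single-agent curves and score synergy from the counts if they disagree.

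Subtract blanks, normalise to each plate's vehicle and upload to SynergyFinder. Use Bliss as your main score, with HSA to ask whether the combination beats the better single drug. Scores above 10 across neighbouring doses and repeat runs suggest synergy. If olaparib barely works, try a 10 to 14 day colony assay.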